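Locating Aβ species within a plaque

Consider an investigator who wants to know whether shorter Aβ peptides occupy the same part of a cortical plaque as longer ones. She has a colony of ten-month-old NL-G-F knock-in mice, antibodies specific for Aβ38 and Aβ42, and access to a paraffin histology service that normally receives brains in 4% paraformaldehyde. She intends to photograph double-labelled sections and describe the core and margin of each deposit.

The apparent shape of a plaque in knock-in mouse paraffin sections depends on how the brain was fixed. After paraformaldehyde and formic acid retrieval, Aβ38 can form a haze or go undetected while Aβ42 changes little. The result mimics a core with a distinct outer shell. Human plaques withstand similar processing, perhaps because rapidly formed mouse deposits are less securely fixed, but this explanation is unproven.

The investigator should therefore use Bouin's or Davidson's fluid, both of which give solid plaques in this line. Davidson's consists of 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. After saline perfusion, the brain is immersed at once for one day, embedded and cut at about 6 µm. Dewaxed sections receive four minutes in 98% formic acid before double labelling, with an N-terminal Aβ stain to show overall outline.

Because the evidence is qualitative, a few animals should each contribute one paraformaldehyde hemisphere, imaged under the same settings as its partner. A shell seen with only one fixative cannot be taken as plaque architecture.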